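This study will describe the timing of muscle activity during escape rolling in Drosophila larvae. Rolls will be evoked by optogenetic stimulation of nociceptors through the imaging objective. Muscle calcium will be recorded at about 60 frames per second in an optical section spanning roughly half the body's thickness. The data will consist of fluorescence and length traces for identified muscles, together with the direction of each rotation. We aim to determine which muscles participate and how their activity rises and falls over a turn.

The natural first step is to pool all rolls after confirming that both rotation directions are equally represented. That average would mainly describe contraction. Because larvae roll toward nociceptive input, we expect the objective-facing muscles to be entering the C-bend in around 80% of recordings, whichever way the animal turns.

We will therefore classify each roll by visible phase, report those counts before exclusions, and analyze the two classes separately. The counts will also check the expected imbalance, which is known from only one preparation.

Time will be expressed as (t − t0)/T, with t0 the moment a middle segment's ventral midline is centered and T the interval until its return. Activity will require both brightening and shortening, verified by tracked ΔF/F in a few identifiable muscles. Onsets will come solely from contracting views. Loss of a muscle inside the bend will not count as an offset, and muscles without a signal will be reported as undetected in that phase.

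If relaxing views are too few, we will collect about six further rolls per missing recording or add a separately analyzed group with Goro command neuron activation.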